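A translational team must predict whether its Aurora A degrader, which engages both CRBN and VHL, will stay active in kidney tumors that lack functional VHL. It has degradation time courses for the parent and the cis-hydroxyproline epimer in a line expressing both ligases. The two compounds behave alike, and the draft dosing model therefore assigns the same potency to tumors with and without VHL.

The prediction follows from what sets the degradation rate. As a simple model, assume low occupancy and additive ligases. Let P and E be the free intracellular concentrations of parent and epimer at one applied dose, and let v and c be the efficiencies of the VHL and CRBN routes. Then

λ(parent) = P(v + c), and λ(epimer) = Ec.

Equal rates imply only that E/P = 1 + v/c. VHL could be idle, or it could do half the work while the epimer reaches twice the concentration.

To cancel exposure, keep the parent and remove VHL from matched cells. Now λ(knockout) = Pc, giving

VHL share = 1 − λ(knockout)/λ(wild type).

Obtain each λ by fitting the fraction remaining to F(t) = 1 − Dmax × (1 − exp(−λt)), and check additivity with a CRBN knockout. Base the dosing model on the parent's dose response without VHL.

Evidence that epimers accumulate more is thin, so check this pair by CRBN tracer displacement. With equal lysed IC50 values, a lower live-to-lysed IC50 ratio for the epimer suggests that E exceeds P.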